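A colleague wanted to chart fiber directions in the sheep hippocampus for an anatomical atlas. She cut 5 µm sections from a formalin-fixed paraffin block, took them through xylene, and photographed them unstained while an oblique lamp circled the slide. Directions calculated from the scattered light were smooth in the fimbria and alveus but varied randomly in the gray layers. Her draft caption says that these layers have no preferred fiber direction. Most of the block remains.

That caption would present a likely preparation artifact as anatomy. In computational scattered light imaging, dewaxed, unstained tissue scatters so weakly that gray matter orientations vanish into noise. White matter survives, so the smooth fimbria says nothing about sensitivity in the gray layers. Staining these slides would recover only some of the signal.

She should cut new sections, dry them below the wax's melting point, and scan them still in paraffin, with no solvents or stain. The wax probably increases refractive contrast around fine fibers. She should light them at about 45°, in 10–15° steps around a full circle, with one exposure reset for the much brighter waxed tissue. After each frame is divided by its blurred, normalized diffuser image, each pair of opposite peaks gives an orientation of (φ₁ + φ₂)/2, modulo 180°.

Support for the gray matter gain is still slim and largely qualitative. She should look for coherent directions that repeat in consecutive sections, then dewax and rescan one to see what is lost. The caption should wait until then.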